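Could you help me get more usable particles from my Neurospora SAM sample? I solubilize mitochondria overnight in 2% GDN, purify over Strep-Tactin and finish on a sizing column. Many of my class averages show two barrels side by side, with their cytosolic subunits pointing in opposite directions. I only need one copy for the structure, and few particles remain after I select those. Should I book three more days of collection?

Remake the sample first. Those inverted pairs almost certainly form after extraction, so longer collection would mostly buy more rejects.

The key change is to have 200 mM arginine present before the GDN goes in. Working cold, resuspend to 10 mg/mL protein in 100 mM Tris-HCl, 150 mM NaCl, 10% glycerol, protease inhibitors and the arginine, with the final pH checked at 8.0. Then extract overnight as before.

Keep 200 mM arginine in your Strep-Tactin wash and in the 2.5 mM desthiobiotin elution, both with 0.02% GDN. Leave it out of the sizing buffer, which is 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Bring the peak to 5–6 mg/mL.

Process a portion your old way and compare the concentrates on blue-native PAGE to see how much you gain. Book the microscope once single complexes dominate and SDS-PAGE shows every subunit. Some pairs will still need classifying out. I would not rely on treating your existing stock, as it is unclear whether arginine separates established dimers.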